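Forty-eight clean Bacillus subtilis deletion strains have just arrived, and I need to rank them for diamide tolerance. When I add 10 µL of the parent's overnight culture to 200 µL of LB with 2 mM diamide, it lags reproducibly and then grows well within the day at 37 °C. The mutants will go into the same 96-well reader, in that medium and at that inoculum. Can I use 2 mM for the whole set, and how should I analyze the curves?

Yes, use 2 mM. A broth dose becomes misleading when it is carried over to scattered cells on agar, where far less diamide can block growth, probably because single cells cannot deplete it as a culture does. You chose your dose in liquid and will use it in liquid, with the same volume, medium and cell density. Your calibration therefore applies, and cutting the dose tenfold could erase the delay you want to measure.

1. Grow each mutant and the parent overnight without diamide. Check their densities and even them out, because a heavier inoculum recovers sooner and can pass for tolerance.
2. Prepare LB with 2 mM diamide on the day, shielding the stock from heat and light.
3. Dispense 200 µL per well and add 10 µL of culture. Put at least three parental wells on every plate, along with an uninoculated blank.
4. Include each strain in plain LB as well, so that you can recognize general differences in growth.
5. Follow OD600 for 30 hours at 37 °C with your existing shaking settings. Record when each well reaches 0.5. Report wells that never get there as longer than 30 hours.
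6. Calculate the mean and standard deviation of the parental times on each plate. Shortlist any mutant whose time is below that mean minus one standard deviation.
7. Divide each mutant's time by the parental mean from its own plate. Sort by this ratio, with the smallest value indicating the fastest recovery.
8. Repeat the shortlisted strains from independent overnight cultures. The cutoff is lenient, so some will have passed by chance. Include a few doses on either side of 2 mM, since the ranking can shift with concentration.

The result will describe recovery from diamide in LB at this inoculum. Any claim about other oxidants or performance in a fermenter will need its own experiment.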